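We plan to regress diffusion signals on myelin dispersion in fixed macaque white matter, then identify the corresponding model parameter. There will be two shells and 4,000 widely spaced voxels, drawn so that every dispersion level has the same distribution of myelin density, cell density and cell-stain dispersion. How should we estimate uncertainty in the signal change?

Error bars help only if the slope means what we intend, and a single predictor can borrow effects from its correlates. In learning tasks, for example, clinging to a formerly rewarded choice gets scored as exploration. In white matter, dispersed voxels usually have less myelin, which nudges the spherical mean and makes dispersion look like replacement of axons by extra-axonal space.

Such borrowing requires correlation. This sample holds the other stain metrics alike across dispersion levels, so the simple slope will serve.

Multiply it by the 0.1th to 99.9th percentile range of dispersion. Resample voxels with replacement, recalculate that change each time, and use the resulting covariance when scoring candidates.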